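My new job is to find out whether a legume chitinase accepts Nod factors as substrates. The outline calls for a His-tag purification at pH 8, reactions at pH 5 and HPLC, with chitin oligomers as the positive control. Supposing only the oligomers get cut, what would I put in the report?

A blank trace arises whenever too little product accumulates, and this workflow can give one even with a true Nod factor hydrolase. I could write "no cleavage detected under these conditions". Both "lacks the activity" and "inhibited by acid" would overreach.

I'll split the pellet, extracting half as outlined and half at pH 7.5, with glycerol and neutralisation immediately after elution. Equal fresh doses get 12 hours at pH 5 and pH 7, beside empty-vector and oligomer controls. Any firmer negative must also await more enzyme, other Nod factors and an MtNFH1 positive control.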